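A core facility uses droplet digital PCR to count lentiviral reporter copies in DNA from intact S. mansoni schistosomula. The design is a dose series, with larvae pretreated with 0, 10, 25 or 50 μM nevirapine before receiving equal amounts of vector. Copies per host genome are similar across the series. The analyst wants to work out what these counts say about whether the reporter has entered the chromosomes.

Write the untreated count as S = B + U + I, where B is carried-over DNA, U is newly made unintegrated cDNA, and I is integrated vector. If a drug blocks a fraction f of reverse transcription, the treated count is approximately B + (1 − f)(U + I).

The difference is therefore f(U + I). It vanishes either when transduction fails or when f is near zero, and precise droplet counting cannot distinguish these cases. In intact schistosomula, expect a small f, even for nevirapine, which needs no metabolic activation. This default is thinly supported and allows modest inhibition.

To estimate U + I, disable the vector outside the worm. Heat a matched dose of DNase-treated stock at 65°C for two hours, then compare early and late cDNA at 24–48 hours. Heated counts should approach background.

That drop still includes U and any DNA delivered by intact particles. Establishing I therefore requires sequenced junctions, with the vector's terminal CA directly adjoining at least 30 uniquely mapped host bases at mapping quality 30. With both findings, a flat dose series is compatible with transduction.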